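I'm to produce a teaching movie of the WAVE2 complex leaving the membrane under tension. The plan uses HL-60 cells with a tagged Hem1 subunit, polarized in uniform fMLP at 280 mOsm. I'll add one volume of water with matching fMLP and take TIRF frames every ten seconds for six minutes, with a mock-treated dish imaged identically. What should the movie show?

Bleaching could mimic loss from the membrane, but the mock dish will reveal that.

Less secure is the step from how hard I push to how much the cell feels. Wherever there is slack or active correction, the first part of a disturbance can be soaked up, so a smaller dose needn't give a scaled-down effect.

For these cells the slack may be folded membrane and the correction may be volume regulation, though neither is proven. I could well film Hem1 carrying on at the leading edge, and leave viewers thinking that WAVE2 is indifferent to tension.

That is my tentative prediction, because one volume gives 140 mOsm, at which stimulated HL-60 cells can show unchanged tether force and polarity. A small or brief increase remains possible. Higher tension and collapsed fronts are expected at 70 mOsm. Since the picture isn't consistent across labs, I'll compare one, two and three volumes, keeping fMLP fixed, and check tether force on individual cells before and five minutes after. I'll film at the lowest dose that repeatedly raises it, where Hem1 should leave the membrane.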